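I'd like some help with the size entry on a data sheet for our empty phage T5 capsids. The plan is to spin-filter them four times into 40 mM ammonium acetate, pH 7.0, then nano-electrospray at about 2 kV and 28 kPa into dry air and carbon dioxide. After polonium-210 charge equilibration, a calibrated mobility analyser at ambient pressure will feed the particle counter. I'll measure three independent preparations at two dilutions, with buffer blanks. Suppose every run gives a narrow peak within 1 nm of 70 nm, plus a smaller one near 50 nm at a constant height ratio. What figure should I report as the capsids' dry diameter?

Let's start with what the analyser measures, which is charge relative to drag. The size axis assumes one charge, but the polonium leaves a minority of particles with two. Allowing for slip, a doubly charged 70 nm particle should appear at roughly 48 nm. That fits our smaller peak, as does its constant height ratio. If 70 nm were instead a cluster of 50 nm particles sharing a droplet, dilution would change the ratio.

Could spraying have ruptured the shells? To mislead us, breakage would have to produce the main peak itself. Free subunits would appear below roughly 10 nm, and large fragments would give a broad spread. A narrow 70 nm peak from three preparations fits neither, so we can set that aside.

Now we ask how our capsids differ from the calibration particles. Standards are usually rigid, solid spheres, whereas ours are hollow and faceted. Density does not enter electrical mobility, and a nearly spherical shape needs only a small correction. A hollow shell can, however, shrink as it dries, and calibration will not cancel that. Mature T5 heads are roughly 90 nm across when hydrated, so this would matter for a solution size. For a dry size, any shrinkage is part of what we are measuring.

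So we report about 70 nm, labelled as the dry electrical mobility diameter by nano-electrospray mobility analysis, with runs agreeing within 1 nm and calibration uncertainty stated separately. We assign the 50 nm peak to doubly charged capsids and do not average it in.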